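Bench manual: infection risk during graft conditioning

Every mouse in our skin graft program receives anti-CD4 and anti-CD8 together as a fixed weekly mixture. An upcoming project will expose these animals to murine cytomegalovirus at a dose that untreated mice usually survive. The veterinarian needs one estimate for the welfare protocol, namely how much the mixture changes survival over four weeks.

1. Randomize mice to two concurrent groups, mixture and isotype, because that contrast gives the requested estimate. Single depletions matter when asking whether either subset affects survival, since losing one can be worse than losing both. That happens only in some models and takes four groups to check, but these recipients always lose both.
2. Verify tissue depletion in spare animals, since leftover cells could distort the estimate.
3. Compare curves by log-rank test and report the survival difference with its confidence interval. Label it the mixture's net effect, so nobody infers subset roles.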